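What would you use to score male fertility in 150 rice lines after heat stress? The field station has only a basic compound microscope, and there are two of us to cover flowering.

I'd use iodine (I2/KI) pollen staining, paired with seed set on tagged panicles. You can fix spikelets during flowering and score them later, which makes 150 lines manageable for two people.

1. Tag the main panicle on three to five plants per line and record its flowering date. Log canopy temperature, because lines flowering on different days experience different heat, and an escape can look like tolerance. Include unstressed controls if possible, and a tolerant check such as N22.

2. Early in the morning, collect about five spikelets per panicle that are about to open, always from the same region. Put them in prelabelled tubes of 70% ethanol and keep them cool. Add a pencilled label inside, since ethanol removes marker ink.

3. Crush anthers from three spikelets in a drop of 1% I2/KI, remove the debris and count at least 200 grains at 100×. Score round, uniformly dark grains as filled, and pale, partly stained or shrivelled ones as sterile. Sample across the coverslip, as empty grains drift to the edges. Phone photographs let you count later in ImageJ.

4. At maturity, count filled, partly filled and empty spikelets on the tagged panicles. Treat partly filled ones as fertilised.

Iodine measures starch, so it detects damage at booting well but can miss heat injury at anthesis, when normal-looking pollen fails to shed or germinate. If your stress falls at flowering, make seed set the main score and add a quick hand lens rating of anther dehiscence.

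For the best and worst 10 to 15 lines, collect stigmas an hour or two after opening and count pollen after staining with cotton blue or acetocarmine. Good set generally needs at least ten germinated grains per stigma. Pollinating stressed plants with unstressed pollen will confirm whether the failure is male. I'd skip in vitro germination for the full panel, because rice pollen loses viability within minutes.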